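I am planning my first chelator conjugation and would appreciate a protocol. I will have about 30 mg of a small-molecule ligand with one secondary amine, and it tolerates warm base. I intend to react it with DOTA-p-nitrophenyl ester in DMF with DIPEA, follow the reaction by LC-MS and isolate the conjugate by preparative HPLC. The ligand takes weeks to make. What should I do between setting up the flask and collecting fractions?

The step to plan for comes just before HPLC. These couplings can look messy even with the amine consumed, because some conjugate carries one to three extra p-nitrophenyl groups. Injecting at once throws that material away, and the crowded trace can make a workable reaction look like a failure. Heating clears these adducts, most likely by converting them to your product.

1. Stir the ligand, ester and DIPEA in dry DMF at room temperature until the amine disappears. Allow about 48 hours.

2. Search the LC-MS data for neutral masses of M = amine + 386.18 + 121.02n. Your conjugate has n = 0, and the adducts have n = 1, 2 or 3. If there are no adducts, go to step 6.

3. Consider your scaffold. The treatment works for sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers. For anything else, take two aliquots with an internal standard and leave one at room temperature and one at 70 °C for 3 hours. Proceed to heating if the hot one gains more product. Otherwise, keep the batch at room temperature and purify it.

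4. Stir the reaction at 70 °C for 3 hours, before any concentration or acidification. These conditions work, but they are not an optimum.

5. Run the LC-MS again. Look for a larger product peak as well as smaller adduct peaks, since some adduct may become other things. For stubborn adducts, try more time or a little water on an aliquot first.

6. Cool the solution, remove the solvent and purify on C18 in water/acetonitrile with 0.1% TFA. Use 317 nm to locate p-nitrophenol.

On the established ligands, expect a final yield of roughly one-third to three-quarters. The route is workable, though it has not been shown to outperform immediate purification. With a ligand as robust as yours, reserve an afternoon for the adduct search and heating before you book the column.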